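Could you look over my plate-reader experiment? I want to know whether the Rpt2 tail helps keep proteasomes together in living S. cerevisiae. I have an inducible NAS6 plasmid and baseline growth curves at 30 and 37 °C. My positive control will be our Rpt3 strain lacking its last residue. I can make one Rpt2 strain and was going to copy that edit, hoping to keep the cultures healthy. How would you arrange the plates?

Change the edit first, so that Rpt2 loses its last three residues, the full HbYX motif. Your Rpt3 design does not transfer reliably. Rpt2 missing just one residue withstands Nas6, so normal curves could leave you wrongly convinced that its tail is irrelevant. Taking off the motif gives viable cells with enough 26S for biochemical follow-up.

Grow wild type, the new strain and your Rpt3 control, each carrying either the NAS6 plasmid or empty vector. Start independent transformants at equal density in inducing medium at both temperatures. Compare every strain with its own vector control, then ask whether excess Nas6 costs the mutant more than wild type in the heat. Allow for a milder phenotype than Rpt3 gives. The evidence for Rpt2 is qualitative, so I cannot promise an effect size.

Growth is indirect, so confirm it in lysates containing 1 mM ATP and 5 mM magnesium chloride. Add 0, 0.1 and 1 µM Nas6 and probe native gels for both particles. Declining doubly capped proteasomes with rising free regulatory particle indicate weaker attachment. An unchanged pattern would not prove that docking is normal.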